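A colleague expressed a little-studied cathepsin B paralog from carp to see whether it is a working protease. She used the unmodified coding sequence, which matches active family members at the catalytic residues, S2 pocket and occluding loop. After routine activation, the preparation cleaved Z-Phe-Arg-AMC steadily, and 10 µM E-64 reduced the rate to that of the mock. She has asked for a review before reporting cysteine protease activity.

Report the activity as planned, with E-64 inhibition as supporting evidence. E-64 reacts covalently with the catalytic cysteine of ordinary papain-family enzymes, so near-complete inhibition at 10 µM is the expected behavior.

That requirement can mislead when a naturally inactive paralog has had its cysteine engineered back in. Such a protein retains other substitutions and may cleave substrate despite resisting the inhibitor. The carp protein has its own native cysteine and conserved binding features, and its activity is both steady and inhibitable. Nothing calls for a specially shortened activation or a relaxed inhibition criterion, and there is no inactive parent to compare it with.

The write-up needs only the customary details. She should state the activation conditions, show replicate initial rates beside the substrate blank and mock, and confirm that vehicle and inhibitor samples were preincubated equally long. Residual activity is the E-64 rate divided by the vehicle rate, after subtracting the blank from each. With the usual evidence of purity, her interpretation stands.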